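How much does one tidy peak prove? Cells making antibody Fab fragments sometimes secrete pairs of heavy chains along with the proper heavy-light pairs. The wrong pairs bind no antigen, yet weigh about the same, so routine checks count them as good material.

Or take nanodiscs, which hold membrane proteins within a belt. Discs with two proteins can emerge from a sizing column where smaller-belted discs with one do, probably because they contain less lipid than expected. In neither case does position establish identity.

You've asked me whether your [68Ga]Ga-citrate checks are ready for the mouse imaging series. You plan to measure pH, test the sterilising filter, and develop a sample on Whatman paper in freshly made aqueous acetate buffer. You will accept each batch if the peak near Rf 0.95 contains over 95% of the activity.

Read gallium citrate for the proper Fab, and ask what else could share its place. As it happens, free gallium on that paper can form two peaks, at about 0.2 and 0.95. You would notice only the slower one, and might inject a tracer less pure than your records claim.

Please switch to iTLC-SG, keeping the buffer at about 0.1 M each of sodium acetate and acetic acid. Other groups have had varying results, so see for yourself that eluate gives a single peak near 0.1, well clear of product near 0.9. Give every batch a second iTLC-SG strip in acid-citrate-dextrose too. Both soluble forms will run to the front, leaving any colloid at the origin.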